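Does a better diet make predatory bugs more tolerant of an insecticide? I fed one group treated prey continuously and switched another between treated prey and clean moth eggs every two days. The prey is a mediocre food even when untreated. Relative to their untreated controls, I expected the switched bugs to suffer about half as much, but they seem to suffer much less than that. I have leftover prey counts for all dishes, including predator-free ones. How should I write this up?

Best answer: Work out what they ate first. Half the time with treated prey can mean far less than half the dose. Bugs that get rich food every other period can mostly skip the inferior meals between, apparently by using reserves. Your continuous group never gets a good meal, so it keeps hunting.

Subtract background losses from the missing prey and allow for predator deaths. Divide consumption per treated-prey period in the switched group by that in the continuous group. Call this r, and multiply it by the fraction of time on treated prey. If r is around 0.3, you get 0.3 × 0.5, or 15% of continuous intake. That also approximates relative dose, as long as both groups drain their prey equally thoroughly.

Use your own r, since 0.3 is not established across species. If intake fell that far, avoidance could explain the mild effect without any tolerance. Report the effect beside measured consumption, present continuous feeding as the worst case, and don't conclude that a mixed diet is harmless.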